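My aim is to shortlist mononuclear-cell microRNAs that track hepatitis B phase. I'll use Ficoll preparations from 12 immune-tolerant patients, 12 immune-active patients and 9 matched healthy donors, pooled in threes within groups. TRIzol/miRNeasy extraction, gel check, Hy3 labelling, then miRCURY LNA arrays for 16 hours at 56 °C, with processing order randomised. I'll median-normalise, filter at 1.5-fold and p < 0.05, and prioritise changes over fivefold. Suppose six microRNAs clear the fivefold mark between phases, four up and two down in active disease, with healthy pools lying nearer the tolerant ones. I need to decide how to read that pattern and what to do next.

Let's start with what we are comparing: four tolerant pools, four active pools and three healthy ones. Could screening hundreds of microRNAs throw up six large differences by chance? At 1.5-fold and p < 0.05 we should expect some false hits, but fivefold is 2.3 log2 units. If the standard deviation between pools is roughly 0.5, the standard error of the phase difference is about 0.35, so we are more than six standard errors out. Chance is a poor explanation unless signals sit near background. One extreme donor could lift one pool, but would rarely pass the significance filter too.

Next, do the array errors cancel? Every group gets the same dye, probes and hybridisation, in random order, so probe efficiency largely drops out of the ratios. Cross-hybridisation could assign a real change to the wrong family member, but would hardly invent one. A faulty median would shift all ratios together, which fits poorly with four large rises and two large falls.

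What else differs between the groups? Active hepatitis can change the cell mixture, and Ficoll preparations carry variable platelets, red cells and granulocytes. A twofold shift in a subset gives at most about a twofold change by itself, so ordinary lymphocyte and monocyte shifts are unlikely to suffice. Carryover matters mainly if our hits are lineage markers, such as red-cell miR-451, which we can see from the list.

So we can read the six as credible candidates associated with immune-active disease. Healthy pools lying nearer the tolerant ones fits the limited inflammation in that phase. We should confirm that each signal is well above background in its higher group and consistent across pools, then run specific RT-qPCR on individual donors with validated references, followed by independent patients. Recording cell differentials, ALT and viral load will help interpretation, and sorted cells can later show where the changes arise.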